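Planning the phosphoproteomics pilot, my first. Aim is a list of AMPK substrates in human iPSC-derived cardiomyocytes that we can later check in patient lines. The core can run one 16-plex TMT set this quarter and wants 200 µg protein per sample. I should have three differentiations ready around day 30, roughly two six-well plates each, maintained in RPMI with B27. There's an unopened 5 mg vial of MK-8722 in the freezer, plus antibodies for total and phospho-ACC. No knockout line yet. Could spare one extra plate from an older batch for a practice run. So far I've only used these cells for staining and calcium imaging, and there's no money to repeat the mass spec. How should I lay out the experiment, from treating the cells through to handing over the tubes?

I'd run vehicle versus MK-8722 in duplicate for each differentiation, using 12 channels. Give three more to a lower dose, one per differentiation, and the last to a pool. Analyse as three paired biological replicates.

Protein yield is your main risk, as that allows only about two wells per sample. Use the practice plate to measure yield in the core's lysis buffer and blot pACC after vehicle or 0.1, 0.3, 1, 3 and 10 µM for 45 minutes. If two wells give under 250 µg, pool more and drop the duplicates.

Choose the lowest dose giving strong pACC, probably around 1 µM, and a submaximal one. Towards 10 µM, MK-8722 can impair respiration, which could add other stress kinases' targets to your list. The threshold may differ in cardiomyocytes, so borrow phospho-Thr172 and total AMPK antibodies and favour a dose leaving Thr172 near baseline. A rise suggests stress without proving it.

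Make a 10 mM DMSO stock and freeze aliquots. Feed the day before, then add drug into the existing medium with matched 0.1% DMSO, since fresh B27 triggers insulin signalling. Use batches with comparable purity and beating.

Harvest one plate at a time, with conditions mixed across plates. Rinse once with ice-cold PBS and lyse immediately in the well with phosphatase inhibitors, because detaching cells activates AMPK. Sonicate, clarify, quantify and freeze at minus 80°C, keeping an aliquot.

Confirm pACC induction in those aliquots before handing over 200 µg each on dry ice with a sample sheet. Treat hits as candidates, prioritising AMPK motifs, until you can test a knockout.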